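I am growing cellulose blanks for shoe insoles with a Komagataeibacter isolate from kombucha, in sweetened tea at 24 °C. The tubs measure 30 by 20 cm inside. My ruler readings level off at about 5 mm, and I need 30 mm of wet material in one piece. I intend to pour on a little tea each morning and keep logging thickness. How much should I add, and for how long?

Start with 60 mL daily, which is 1 mm over 600 square centimetres, but anchor the mat first. Even that little can submerge a floating mat. Another then forms above it, and your ruler ends up measuring a pile of separate skins.

Mount woven stainless steel mesh level in the tub, braced against sagging, and add inoculated tea until the meniscus meets it. Let the first mat grow into the openings before feeding, and leave the mesh there until harvest. Openings around 1 mm should hold and still peel well. Near 0.2 mm the cellulose just sits on top, whereas at 2 mm more stays stuck in the wire.

These are approximate values from one strain in Hestrin-Schramm medium at about 28 °C, so try apertures and feeds on either side in jars of your tea. Score attachment, layer separation and residue on the mesh. Allow over a month, possibly much longer in your cooler room. If liquid gaps appear, inspect the attachment, then feed less if pooling persists. Slice a finished blank vertically to confirm that nothing slides.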